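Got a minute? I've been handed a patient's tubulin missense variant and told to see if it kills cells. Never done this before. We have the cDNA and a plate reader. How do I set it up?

I'd transfect wild type and variant side by side and read viability with CellTiter-Glo, or resazurin if your reader lacks luminescence. Extra tubulin can itself be toxic, so the comparison that counts is variant against wild type at equal expression.

Make the variant by site-directed mutagenesis in a mammalian expression vector and sequence both plasmids. Untagged tubulin with separately expressed GFP is safest, because tags can disturb its function.

Seed about 10,000 HEK293T cells per well in white, clear-bottomed 96-well plates, filling the edge wells with PBS. Next day, transfect 10, 30 and 100 ng of each construct, topped up to 100 ng with empty vector, using about 0.3 µL of lipid reagent. Include empty vector, untransfected cells, medium blanks and a killing control such as overnight 1 µM staurosporine. Use four wells per condition and check that most cells turn green.

Read separate plates at 48 and 72 hours, subtract blanks and normalize to empty vector. Repeat on three different days, checking expression in parallel wells. A lower signal can also mean slower growth, so confirm death by LDH release.

If wild type is toxic throughout, go lower or use an inducible vector. If nothing differs, stain the microtubules and consider the patient's affected cell type, since many harmful tubulin variants never kill cells.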